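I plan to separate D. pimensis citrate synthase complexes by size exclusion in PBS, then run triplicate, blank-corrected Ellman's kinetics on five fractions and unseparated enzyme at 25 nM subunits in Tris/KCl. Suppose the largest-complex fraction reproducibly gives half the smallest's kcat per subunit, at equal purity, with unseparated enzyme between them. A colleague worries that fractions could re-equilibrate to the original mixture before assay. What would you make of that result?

Size exclusion sorts complexes by hydrodynamic size, and they stay sorted only if subunits exchange slowly compared with the time between column and assay. Ellman's reagent then reports the CoA released, so at matched subunit concentration and saturating substrates, we are comparing average turnover per subunit for whatever assemblies are in the well.

Could dilution to 25 nM in Tris/KCl let them re-equilibrate? In principle it could, but think about what that would produce. Every fraction would be the same protein at the same concentration in the same buffer, so all would relax to the same distribution and give the same kcat as the unseparated enzyme. Re-equilibration erases differences. It would have been a serious candidate if the five fractions had looked identical.

Instead we would have a reproducible twofold difference at equal purity, so the fractions cannot have returned to a common mixture. The unseparated enzyme also falls between them, as a weighted average of more and less active forms should. Some partial exchange, or overlap between neighbouring peaks, remains possible, but either would tend to pull the values together and make us underestimate the gap.

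I would take the result as it stands. Enzyme isolated as the largest complexes turns over about half as fast per subunit as enzyme isolated as the smallest, and that difference survives handling and assay. The difference between pure species could be somewhat greater.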